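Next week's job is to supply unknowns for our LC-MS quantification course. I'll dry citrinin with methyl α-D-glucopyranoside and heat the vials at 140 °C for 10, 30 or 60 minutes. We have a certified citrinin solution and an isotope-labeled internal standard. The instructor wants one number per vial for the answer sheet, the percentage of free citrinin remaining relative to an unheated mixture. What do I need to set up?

Methyl glucoside becomes misleading when someone uses it to learn whether citrinin binds to starch. It increases citrinin loss on dry heating while giving at most traces of identifiable conjugates, so the missing amount cannot be called bound. This answer sheet, though, asks only how much free citrinin is left in these particular mixtures. Measuring the parent compound answers that directly, and the ordinary assay is the right one.

I'll prepare replicate vials for each time, along with the unheated mixtures, all from the same stock. After cooling, each will get the same amount of internal standard and the same volume of solvent. I'll make a calibration series from the certified solution, run it with the samples, and convert the ratios of citrinin to internal standard into amounts.

The percentage remaining is 100 times the amount in a heated vial divided by the mean amount in the unheated vials. I'll give the instructor those values under the heading "Free citrinin remaining after heating with methyl glucoside."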